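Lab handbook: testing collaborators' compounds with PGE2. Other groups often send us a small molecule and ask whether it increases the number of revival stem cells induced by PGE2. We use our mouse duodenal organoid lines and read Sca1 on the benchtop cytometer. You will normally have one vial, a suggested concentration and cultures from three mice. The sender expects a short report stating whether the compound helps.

1. **Book the first dose for the day after plating.** This choice matters most. YAP drives revival and is spontaneously active for approximately the first 72 hours. A molecule that preserves this activity without triggering it can succeed on Day 1 and do nothing on Day 3.

2. **Stain untreated wells for nuclear YAP daily through Day 4.** Your dose must precede the drop in the lines you are using.

3. **Plate fragments on Day 0 and add compound or vehicle on Day 1.** Keep every arm the same age. This accounts for the passaging response without waiting for it to end.

4. **Run 500 µM melatonin alongside.** You need a reference enhancer because PGE2 still works in cultures too old to show enhancement. A good PGE2 response cannot exclude a false negative.

5. **Replace treatments on Day 2, with or without 500 nM PGE2.** Lower the PGE2 if it saturates the response, since an enhancer needs room to show. These 24-hour exposures are starting points.

6. **Harvest on Day 3 and measure percent Sca1+ in the live gate.** Compute (combination − PGE2 alone) − (compound alone − vehicle) per mouse. This removes the compound's independent contribution, so repeatably positive values indicate more than additivity.

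7. **Verify hits with Clu expression and assay death directly.** A second marker supports revival identity, while lost buds may reflect only reversible quiescence.

8. **Compare Day 1 and Day 3 starts for hits and important negatives.** Match exposure lengths and measure active YAP and its targets. Activity restricted to the early start suggests that YAP is being sustained.

9. **State the dosing day in the report.** Mark late-only negatives as untested during early YAP activity, and redo them on Day 1 before altering the concentration. Explain that the precedent is high-dose melatonin alone, with an inferred mechanism. Direct YAP activators and compounds using other pathways may not need early dosing.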